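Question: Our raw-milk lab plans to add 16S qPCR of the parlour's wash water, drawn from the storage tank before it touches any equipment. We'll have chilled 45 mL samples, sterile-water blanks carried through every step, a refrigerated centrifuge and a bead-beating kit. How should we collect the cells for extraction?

Best answer: Reagent contamination is the obvious worry with dilute samples, but your process blanks will expose it.

With any concentration step, ask what else comes down, since material compacted around cells can resist later cleanup. In your milk work that material is casein. Unless EDTA goes in before the spin, it clots and probably obstructs proteinase K during host depletion. Briefly treating the pellet instead gives three- to fourfold less signal.

That problem requires casein, and water drawn upstream of the equipment has never met milk. Early EDTA would have no casein clot to prevent. Spin the water as it is, for example at 13,000 × g for 20 minutes at 4 °C, remove the supernatant gently, and extract the pellet alongside your blanks.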